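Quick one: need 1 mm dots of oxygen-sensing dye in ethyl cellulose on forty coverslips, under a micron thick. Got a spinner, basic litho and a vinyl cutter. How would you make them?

Use the vinyl cutter to make stencils, spin the dye mixture over them and peel. A 1 mm dot is within the cutter's range, and you avoid lithography solvents, which attack ethyl cellulose and leach the dye.

Cut the holes in low-tack vinyl and press it firmly onto clean, dry coverslips. Start with about 2 wt% ethyl cellulose in ethanol, with dye at roughly 1% of the polymer mass. If your dye needs toluene, use polyimide tape and test a scrap first, because toluene swells vinyl and many adhesives. Cover the hole with a few microlitres, check there's no trapped bubble, and spin at about 2,000 rpm for 40 seconds. Peel slowly as soon as the film is touch dry, pulling the tape back flat with the coverslip supported. Then dry for an hour at 60 °C in the dark.

Make three or four first and measure them by profilometry if you can. Solution pools against the stencil wall, so expect a raised rim and a thicker centre than a blanket film would give. If they exceed a micron, dilute the solution or use thinner tape. Check the signal in air and nitrogen, and soak one in your working medium, before doing the rest. If the dots lift, pretreat the glass with HMDS.

If the rims tear or the adhesive leaves residue, pipette the dots directly. About 0.1 µL of a 5 mg/mL solution gives an average thickness near 0.6 µm if it stays within 1 mm, although ethanol spreads readily and the dots will be less uniform. If flatness matters most and you can borrow an oxygen plasma, spin a blanket film and etch around 1 mm PDMS discs laid on top.

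Cut the coverslip outline into each stencil so that the dots all land in the same place, and make about fifty from one tightly capped batch of solution to leave spares for calibration.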